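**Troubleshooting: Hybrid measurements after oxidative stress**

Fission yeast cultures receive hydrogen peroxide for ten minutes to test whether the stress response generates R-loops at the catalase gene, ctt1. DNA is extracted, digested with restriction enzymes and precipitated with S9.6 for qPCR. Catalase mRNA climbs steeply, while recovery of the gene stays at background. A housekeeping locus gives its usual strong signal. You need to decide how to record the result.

**Possible cause:** Freshly induced hybrids may fall apart during DNA preparation. The housekeeping signal proves only that hybrids there survived, so record ctt1 as unresolved.

**Remedy:** Switch to R-ChIP. Express tagged RNase H1, crosslink with formaldehyde while the cells are still in peroxide, shear the chromatin and precipitate the tag. By qPCR, look for enrichment over untreated cells, intergenic DNA and a peroxide-treated empty-vector strain.

**Limit:** This indirect assay rests on slim budding yeast evidence, so compare both methods on your own cultures.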